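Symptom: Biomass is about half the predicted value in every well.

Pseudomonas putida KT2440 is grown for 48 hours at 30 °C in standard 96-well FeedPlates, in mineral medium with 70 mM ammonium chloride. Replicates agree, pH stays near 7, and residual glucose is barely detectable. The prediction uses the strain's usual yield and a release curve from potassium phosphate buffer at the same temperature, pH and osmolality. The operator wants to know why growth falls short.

Likely cause: A release curve records the assayable glucose that emerges after water is drawn into the silicone, and that amount depends on the liquid's composition. In the standard matrix, ammonium reduces it by about half, with the effect levelling off above roughly 20 mM. An ammonium-free buffer therefore predicts about twice the feed, however well it is otherwise matched. Ammonia may convert glucose inside the matrix into products the assay misses. Whether cells can use those products is unknown.

Remedy:

1. Load the same plate type with complete, sterile medium, including the ammonium chloride, and incubate at 30 °C.
2. Assay three separate wells per time point over 48 hours, weighing to correct for evaporation.
3. Fit glucose mass = rate × time + initial burst, omitting the saturating region above about 13 mg per well.
4. Recalculate expected biomass from this line before investigating the strain.

Switching to ammonium sulfate or ammonium nitrate will not help, as they act alike. One high-release silicone is nearly free of the effect, but it needs its own calibration.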